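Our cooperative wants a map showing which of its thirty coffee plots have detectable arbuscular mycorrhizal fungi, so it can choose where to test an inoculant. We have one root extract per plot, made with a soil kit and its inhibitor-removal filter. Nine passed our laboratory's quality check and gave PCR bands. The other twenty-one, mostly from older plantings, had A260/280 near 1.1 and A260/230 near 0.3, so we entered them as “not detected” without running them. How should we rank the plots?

Hold off on ranking, because those twenty-one plots are untested. Your map would reflect extract purity and could send inoculant to plots that are already colonised. Ultraviolet-absorbing root compounds often leave diluted kit extracts amplifiable, especially for a short, multicopy target, so many of those entries may become positives.

Bring each excluded extract to a nominal 20 ng/µL by diluting it by its reading divided by 20, even if that reading seems too high. Set up 25 µL Taq reactions with 2 µL of this dilution and 1 µM each of AMV4.5NF and AMDGR. Use 35 cycles at 95, 58 and 72 °C for 45, 45 and 60 seconds respectively.

Map a plot as “detected” when it gives a distinct band near 300 bp and the no-template control is clean. Sequence representative bands. Repeat negatives with more and less template, plus a spike of amplifiable DNA. Enter “not detected” only if the spike alone produces a band, and “unresolved” if it also fails.

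Support for this approach is limited and does not extend to weak colonisation, so examine stained roots from negative plots before selecting them. Do not rank plots by band brightness.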